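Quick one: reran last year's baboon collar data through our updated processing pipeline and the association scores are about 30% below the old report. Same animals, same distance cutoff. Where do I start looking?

Start with time matching and the denominator, my top suspects when the data and cutoff haven't changed. Take one strongly associated pair through both versions for a day, comparing retained fixes, matched times, contacts and the score's denominator.

- If contacts match but the denominator grew, gaps may now count as time apart. Use only times when both collars recorded.
- If there are fewer fixes or matches, check timestamp rounding, matching tolerance and quality filters.
- If times match but distances differ, look for new interpolation, smoothing or a changed projection. Smoothing each track separately can nudge close companions beyond a tight cutoff, so check processed distances at times when the raw fixes show contact.
- If the underlying counts all match, check the index, since simple ratio scores can be lower than half-weight scores.

Without the old code, switch off the new steps one at a time. Calculate that day by hand too, as the old report could be the wrong one.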